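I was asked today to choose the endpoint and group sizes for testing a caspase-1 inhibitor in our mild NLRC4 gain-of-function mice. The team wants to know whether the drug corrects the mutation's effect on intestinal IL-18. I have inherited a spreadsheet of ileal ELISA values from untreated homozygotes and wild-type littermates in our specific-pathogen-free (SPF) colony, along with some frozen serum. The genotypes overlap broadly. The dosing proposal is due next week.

Normally I would calculate group sizes from this spreadsheet, but that assumes its values reflect the mutation. Commensals induce IL-18 in both genotypes and could be burying the excess I am supposed to correct. A drug might lower that shared background, and I would mistake it for rescue.

I first need a mutation-dependent endpoint. Germ-free wild types should have very little intestinal IL-18, whereas mutants may go on making it. I will assay the stored serum, since a difference there would help justify months of rederivation.

Then I will request germ-free littermates of both genotypes, with SPF groups matched for age and sex. I will measure whole ileum in one batch, normalize to protein, and estimate (mutant − wild type) germ-free minus (mutant − wild type) SPF, with a confidence interval. Our ELISA may detect precursor, so I also need a stronger 18 kDa band.

There is little precedent, and our allele might require microbes. If the wild-type background falls and a mutant excess emerges, I will size the drug experiment from the germ-free difference and variance.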